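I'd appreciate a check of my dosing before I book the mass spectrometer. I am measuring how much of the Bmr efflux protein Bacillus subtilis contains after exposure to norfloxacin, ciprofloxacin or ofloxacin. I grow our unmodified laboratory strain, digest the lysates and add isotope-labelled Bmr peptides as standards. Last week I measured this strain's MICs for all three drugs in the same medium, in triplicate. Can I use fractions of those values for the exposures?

Yes, use those values. MICs can fail to carry over when expression is followed in a strain whose resistance protein has been tagged, because the tag may weaken protection unevenly among similar drugs. In that situation you would compare parent, tagged strain and knockout on each drug. Your labels are on peptides added after lysis, so the growing cells contain native Bmr, and your MICs describe exactly the strain you will treat.

Split an exponential culture into a solvent control and a twofold series of each drug, running down from half its MIC to below 1%. Record growth, harvest after a fixed interval and repeat with at least three independent cultures.

Digest equal amounts of protein, add the same amount of standard to each sample and randomise the injection order. For each peptide, divide the native signal by the labelled signal, checking that both are in the linear range. Divide that ratio by the matching control's ratio to obtain fold change. Plot it beside growth, so that changes at inhibitory doses are easy to recognise.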